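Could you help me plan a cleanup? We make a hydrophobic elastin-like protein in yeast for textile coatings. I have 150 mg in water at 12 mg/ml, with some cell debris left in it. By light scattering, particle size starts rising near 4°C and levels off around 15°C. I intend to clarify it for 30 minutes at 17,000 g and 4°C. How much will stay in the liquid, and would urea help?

That gradual rise occurs because chains aggregate over a range of temperatures. At 4°C yours are only starting, so most should stay in the supernatant, although longer spins lose more. Expect roughly 100 mg after 30 minutes, or 120 mg after 2 minutes. These estimates rest on one construct, so spin aliquots for 2–30 minutes and calculate loss as pellet protein over total, using your product's gel bands corrected for dilution and volume. Choose the shortest spin that clears debris before considering urea, which at 4 M can prevent precipitation on warming.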